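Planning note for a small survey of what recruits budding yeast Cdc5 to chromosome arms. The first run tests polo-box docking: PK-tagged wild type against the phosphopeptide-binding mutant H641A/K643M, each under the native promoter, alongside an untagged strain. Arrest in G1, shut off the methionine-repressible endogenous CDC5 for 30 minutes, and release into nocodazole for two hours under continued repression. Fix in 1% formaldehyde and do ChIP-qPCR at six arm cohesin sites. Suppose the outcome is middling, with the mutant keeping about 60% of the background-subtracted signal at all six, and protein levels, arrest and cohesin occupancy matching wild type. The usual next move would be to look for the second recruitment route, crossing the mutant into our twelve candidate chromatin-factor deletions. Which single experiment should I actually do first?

The crosses make sense if the remaining 60% is recruitment without polo-box docking, so I need to know whether I've shown that. Leftover endogenous Cdc5 could help the mutant bind, and thirty minutes is a short shutoff. But Cdc5 is degraded through APC/Cdh1 in G1 and repression continues after release, so little should remain. Protein level, arrest and cohesin occupancy all match. The untagged strain removes antibody background, although not incidental crosslinking of a tagged nuclear protein.

The weaker step is treating H641A/K643M as a docking null. That reputation rests on removing the phosphate contacts needed to hold an isolated phosphopeptide in solution. Here the domain faces clustered cohesin with potentially many phosphosites, and formaldehyde can trap brief encounters. The mutant retains the rest of the peptide groove, along with other polo-box surfaces that can bind partners without phosphate. It could therefore still be docking. The same fractional loss at all six sites fits one weakened route at least as naturally as two routes contributing in constant proportion, though it proves neither.

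Depleting cohesin would tell me whether the remainder needs cohesin, but both explanations could predict that it does. Twelve deletions would be slow, and a hit might merely alter the same docking platform. Removing the domain addresses the assumption directly, and my shutoff lets me use a nonviable allele.

I'm fairly confident that the right first experiment is to repeat this ChIP with PK-tagged Cdc5 lacking the whole polo-box domain, beside wild type, the point mutant and the untagged strain. I'll confirm that the truncation reaches comparable nuclear levels, since otherwise a loss would mean nothing. If its signal falls to background, I'll pursue the polo box itself, and only if substantial signal survives will I consider the crosses.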